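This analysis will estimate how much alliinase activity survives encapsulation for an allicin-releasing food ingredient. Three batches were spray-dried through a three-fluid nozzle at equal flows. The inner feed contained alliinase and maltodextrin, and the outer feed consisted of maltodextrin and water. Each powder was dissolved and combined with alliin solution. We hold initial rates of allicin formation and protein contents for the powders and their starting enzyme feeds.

We will calculate retention in the usual way, dividing each powder's activity per milligram of protein by that of its feed, and report the mean and spread across batches. Feeding alliinase through the center becomes a concern when alliin shares the droplet, because it probably diffuses into the wet core and reacts before drying ends. Here, neither feed contained alliin, and the enzyme first met it in the assay. Premature conversion was therefore impossible. No reversed-channel run is needed, and any shortfall will be read as activity lost in processing.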